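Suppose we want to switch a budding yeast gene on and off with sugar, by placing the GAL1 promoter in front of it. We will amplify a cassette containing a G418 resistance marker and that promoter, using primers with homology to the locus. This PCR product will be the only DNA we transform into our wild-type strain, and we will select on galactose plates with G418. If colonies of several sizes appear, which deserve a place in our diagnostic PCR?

Take the well-grown ones. You would do otherwise if you were editing with a centromeric plasmid that drives SpCas9 and its guide from two GAL1 promoters. Those promoters recombine, removing Cas9 and keeping the marker, so large colonies on selective galactose seldom have the edit, and you go for the small ones.

Look at what enters our cells, though: just a PCR product, which integrates by homologous recombination. There is no nuclease cassette to lose. So streak out several healthy colonies and check both integration junctions by PCR.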